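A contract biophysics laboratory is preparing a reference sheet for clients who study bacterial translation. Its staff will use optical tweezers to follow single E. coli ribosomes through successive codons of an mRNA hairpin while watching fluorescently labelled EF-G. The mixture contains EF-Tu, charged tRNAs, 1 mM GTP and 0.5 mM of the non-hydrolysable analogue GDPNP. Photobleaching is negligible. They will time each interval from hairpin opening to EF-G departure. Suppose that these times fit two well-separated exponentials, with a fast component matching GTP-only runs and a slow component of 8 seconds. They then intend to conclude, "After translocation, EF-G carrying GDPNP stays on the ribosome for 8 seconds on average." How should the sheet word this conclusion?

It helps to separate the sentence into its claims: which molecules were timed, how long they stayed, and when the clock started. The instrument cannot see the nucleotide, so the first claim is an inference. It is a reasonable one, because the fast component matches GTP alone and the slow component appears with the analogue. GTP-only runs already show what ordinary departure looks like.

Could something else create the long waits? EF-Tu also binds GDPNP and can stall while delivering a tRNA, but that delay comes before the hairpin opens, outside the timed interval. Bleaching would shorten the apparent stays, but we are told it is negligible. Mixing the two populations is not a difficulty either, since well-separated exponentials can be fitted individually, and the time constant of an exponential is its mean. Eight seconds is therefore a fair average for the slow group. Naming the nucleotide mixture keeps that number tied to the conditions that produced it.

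GTP is present at twice the concentration of GDPNP, and it is still there while EF-G waits. Could it help end the wait? Over several seconds, even a well-enclosed nucleotide might slip out. Replacement by GTP would permit hydrolysis and release, whereas rebinding GDPNP would prolong the visit, with no interruption in fluorescence. In that case, naming the mixture is not enough, because readers would assume it affects only how often stalls occur.

Nothing in a single fit establishes whether the pocket opens that often. Only experiment, and so far little of it, indicates that slow stays grow longer, as well as commoner, with more analogue. Exchange is an interpretation of that behaviour. The laboratory could see the trend by changing the ratio at fixed total nucleotide and refitting the slow time constant.

The sheet should say, "At 0.5 mM GDPNP and 1 mM GTP, slow EF-G events lasted an apparent 8 seconds after hairpin opening. This value should rise with the GDPNP:GTP ratio, probably because departure follows exchange for GTP, and should not be taken as the lifetime of GDPNP-bound EF-G."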